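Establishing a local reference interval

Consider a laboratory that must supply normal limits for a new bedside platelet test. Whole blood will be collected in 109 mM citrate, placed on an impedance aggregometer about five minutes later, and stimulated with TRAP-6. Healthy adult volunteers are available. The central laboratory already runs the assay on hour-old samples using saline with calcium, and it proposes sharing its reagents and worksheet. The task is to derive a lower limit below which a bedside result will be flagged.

Settle the diluent for the five-minute interval before collecting any reference values. Here the starting choice is plain saline.

Adding calcium seems natural because citrate binds it, and it does strengthen responses in blood that has rested for 30 to 120 minutes. At five minutes, however, expect the calcium-supplemented TRAP response to fall about 30% short of its rested level. The plain-saline response has no such shortfall and appears to be the larger. Borrowing the central laboratory's diluent and limit could therefore flag healthy people. Deriving a new limit with that diluent would tie it to a response that is still changing with sample age.

1. Time the real bedside workflow, and write the permitted delay into the procedure.
2. Make up 154 mM NaCl (9.0 g/L) without calcium. For comparison, make a second batch containing 3 mM CaCl₂.
3. For each measurement, mix 300 µL of warmed diluent with 300 µL of blood and hold it at 37 °C for three minutes. Add 20 µL of 1 mM TRAP-6 (32 µM final), and take the six-minute area under the curve.
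4. Confirm the choice on divided samples from several volunteers, running both diluents together at the bedside interval and at 30 minutes. At each time, calculate saline minus calcium for every donor. The confidence interval is the mean difference ± t × s/√n, where s is the standard deviation of the differences, n is the number of donors, and t has n − 1 degrees of freedom.
5. Measure the full reference group with the chosen diluent, logging every delay. For a central 95% interval, take the 2.5th percentile as the lower limit.

The local check matters because the supporting evidence is slight, and nobody has established where between five and 30 minutes the ranking changes. The limit applies only to this tube, diluent, agonist and delay. Its use in patients with low counts, platelet disorders or antiplatelet treatment needs separate validation, and established clinical thresholds must keep their original conditions.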